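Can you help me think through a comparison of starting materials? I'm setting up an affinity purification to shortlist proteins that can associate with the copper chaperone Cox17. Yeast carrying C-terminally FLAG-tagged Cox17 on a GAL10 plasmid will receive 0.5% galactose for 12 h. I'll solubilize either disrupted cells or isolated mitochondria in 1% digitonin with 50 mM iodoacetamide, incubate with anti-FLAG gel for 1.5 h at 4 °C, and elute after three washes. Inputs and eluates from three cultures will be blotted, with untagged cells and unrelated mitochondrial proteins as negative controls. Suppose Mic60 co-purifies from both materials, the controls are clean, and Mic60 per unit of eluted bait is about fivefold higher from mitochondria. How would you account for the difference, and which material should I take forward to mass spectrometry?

Let's start with where the bait sits. Cox17 occupies both the cytosol and the intermembrane space, whereas Mic60 is anchored in the inner membrane. Twelve hours of GAL10 expression should make far more Cox17 than usual, while its import depends on a limited supply of Mia40 and Erv1. We therefore expect a large cytosolic pool, which the resin captures from disrupted cells but which mitochondrial isolation removes.

Suppose, roughly, that we have 100 bait molecules, with 20 in mitochondria and one of those bound to Mic60. We recover one Mic60 per 100 baits from cells and one per 20 from mitochondria. A cytosolic share of about 80% thus gives us fivefold without any change in binding, and that is plausible with this promoter.

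Could the resin run out? It typically holds roughly ten nanomoles of tagged protein per millilitre, so a small bed could fill. However, if free and complexed bait are captured similarly, saturation lowers the yield without changing their ratio. It would take a strong capture bias to explain fivefold.

Could complexes instead decay faster in the cell extract? Both preparations get the same detergent, incubation and washes, and 50 mM iodoacetamide should comfortably exceed the roughly millimolar or lower thiol concentration of a diluted lysate. Extra proteolysis would have to remove about 80% of the associated Mic60, which seems unlikely with cold handling, inhibitors and intact bands on our blots.

We can best explain the difference as dilution by extramitochondrial bait, and we should take isolated mitochondria forward, with untagged mitochondria processed alongside. Blotting FLAG in cell-equivalent fractions, corrected for mitochondrial recovery, would check the estimate. We will lose cytosolic partners, but gain a better shortlist of proteins that can associate, directly or indirectly, with Cox17 where it delivers copper.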